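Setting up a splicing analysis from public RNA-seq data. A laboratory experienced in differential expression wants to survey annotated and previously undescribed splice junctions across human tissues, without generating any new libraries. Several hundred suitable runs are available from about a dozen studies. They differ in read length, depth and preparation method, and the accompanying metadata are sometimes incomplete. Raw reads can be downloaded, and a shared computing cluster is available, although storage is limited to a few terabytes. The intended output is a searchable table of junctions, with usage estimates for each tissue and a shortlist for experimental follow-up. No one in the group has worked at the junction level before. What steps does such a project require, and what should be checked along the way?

Check recount3 and Snaptron first, since they may already hold uniformly processed junction counts for your runs. If so, skip alignment, but still screen the junctions as in step 5. Otherwise, pilot about ten varied runs through these steps.

1. Curate tissue, donor, disease and preparation metadata, merging runs from the same sample. Seek at least two studies per tissue, so that tissue and study effects can be separated.
2. Fix one GRCh38 assembly and GENCODE release. Download in batches, deleting reads and BAMs once junction files and quality reports are saved.
3. Align with STAR, allowing about 40 GB of memory, with identical two-pass settings throughout. Keep SJ.out.tab.
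4. Check mapping rate, strandedness, intronic fraction and 3' bias, and confirm tissue labels by expression clustering.
5. Merge junctions by coordinates and strand. For novel ones, start by requiring canonical motifs, overhangs of 12 bases, and five unique reads in each of three donors. False introns from reads split between nearby repeat copies can pass these filters, so screen all junctions with EASTR, which tests flank similarity and copy number. Drop its hits, but only flag other repeats and paralogs. Compare the fraction removed by study and tissue, since rRNA-depleted libraries suffer more and can mimic tissue-specific splicing.
6. Calculate usage as the fraction of reads among junctions sharing a splice site, recording totals below 20 as missing. Summarize within studies, then by tissue, and store in SQLite.
7. Shortlist junctions with at least 10% usage in independent studies. Realign a few samples for IGV inspection, then confirm by RT-PCR and Sanger sequencing.

Watch coordinate conventions when merging, because off-by-one errors make known junctions look novel.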